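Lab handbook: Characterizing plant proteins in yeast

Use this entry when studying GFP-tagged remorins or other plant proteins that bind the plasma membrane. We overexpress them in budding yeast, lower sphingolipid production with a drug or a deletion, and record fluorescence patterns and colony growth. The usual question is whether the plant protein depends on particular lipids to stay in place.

1. Run plasma membrane-anchored GFP alongside soluble GFP, because sphingolipid disruption can make the anchored form punctate and toxic while leaving the soluble form unaffected. Build it by appending Ste18's last nine residues to GFP's C terminus.
2. Match the plant protein's promoter, vector and abundance, so that the loads are comparable.
3. Verify harmless surface localization in untreated wild type, to establish that the control is inert.
4. Perturb every construct, comparing puncta and perturbed-to-unperturbed growth ratios separately, since they can disagree.
5. Consider only effects exceeding anchored GFP's potentially specific, because shared effects indicate general mishandling.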